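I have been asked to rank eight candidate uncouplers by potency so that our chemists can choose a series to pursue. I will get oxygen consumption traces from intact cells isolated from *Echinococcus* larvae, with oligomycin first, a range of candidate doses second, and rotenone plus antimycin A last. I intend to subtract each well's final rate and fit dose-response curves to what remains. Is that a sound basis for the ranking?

My final rates are non-mitochondrial only if the inhibitors blocked respiration. In cells like these they can leave respiration unchanged, a thinly documented, unexplained effect that would wreck my curves. I'll keep them, but first test usual and tenfold doses against vehicle for an hour on FCCP-stimulated cells, with mammalian and cell-free controls. A lower plateau that FCCP cannot raise permits subtraction. If only the mammalian cells respond, I'll rank by titrating (after − before) / before around each candidate injection against vehicle, and confirm depolarization with TMRE at the active doses.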